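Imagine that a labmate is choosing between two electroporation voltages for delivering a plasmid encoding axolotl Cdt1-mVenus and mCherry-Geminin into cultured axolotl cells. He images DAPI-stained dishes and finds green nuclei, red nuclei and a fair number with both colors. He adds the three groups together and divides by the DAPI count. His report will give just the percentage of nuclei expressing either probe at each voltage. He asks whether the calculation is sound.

The calculation is sound. Nuclei with both colors become a problem when someone turns their color into a cell cycle phase. In cultured axolotl cells, this reporter can be double-positive from G2/M through mitosis as well as at G1/S, so calling them all G1/S can inflate that phase. Labs do not all see the same pattern, which is why anyone assigning phases should look at mitotic colors and DNA content in their own cells.

His report assigns no phases. It asks whether each nucleus expresses at least one probe, and a nucleus with both colors meets that condition wherever it is in the cycle. Moving it from G1/S to G2/M would change neither his numerator nor his denominator. His three groups also do not overlap, so each expressing nucleus is counted once.

He needs no further staining or controls for this question. He should calculate 100 × (green only + red only + both) / all DAPI nuclei for each dish, and compare the two voltages as planned.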